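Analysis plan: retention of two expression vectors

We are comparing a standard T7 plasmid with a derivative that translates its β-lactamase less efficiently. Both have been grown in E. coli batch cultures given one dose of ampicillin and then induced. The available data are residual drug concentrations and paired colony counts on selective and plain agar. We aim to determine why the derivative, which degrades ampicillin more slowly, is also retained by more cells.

Drug lifetime and the cost of making the marker change together in these data, so their effects on retention cannot be told apart. We will therefore add ampicillin-free cultures, running both vectors with and without drug, induced and uninduced.

Samples will be taken at induction, every two hours through production, and overnight. Retention will be the selective count divided by the plain count, using agar verified to kill the host and fully recover both constructs.

The primary analysis will compare the gain, defined as derivative retention minus standard retention, between induced cultures with and without ampicillin. A smaller gain without drug will support a contribution from selection. Matching gains will be reported as independent of selection, with reduced marker burden as the probable but unproven cause. Burden remains credible even beside a costly recombinant product.

As a consistency check, we will compare the production period with the measured time above the host's minimum inhibitory concentration, without extrapolating from half-lives. Drug stability will be reported separately, and we will infer nothing about yield from retention.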